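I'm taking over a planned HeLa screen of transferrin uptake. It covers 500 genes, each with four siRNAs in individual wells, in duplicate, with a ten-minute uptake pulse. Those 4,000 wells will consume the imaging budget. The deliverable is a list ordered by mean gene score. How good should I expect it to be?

All the money goes on separate readings that end up merged. Error that belongs to a reagent comes back whenever that reagent is used, so repeats can agree while the ranking is poor. Averaging different reagents helps, but mixing them probably does a similar job by dilution.

I should therefore expect pleasing duplicates and much weaker agreement with anyone else's siRNAs, because of off-target silencing. I could mistake the first for accuracy, with no wells left to find out.

Pools of four can rank as reproducibly with a quarter of the wells. That varies between labs and may not hold for uptake, so I'll compare both formats on a subset, equally replicated, against averaged siRNAs from another supplier. Unless singles are clearly ahead, I'll run equal pools at 20 nM total, twice, and average their within-plate z scores. That takes 1,000 wells, and what remains buys different sequences for the leading genes.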